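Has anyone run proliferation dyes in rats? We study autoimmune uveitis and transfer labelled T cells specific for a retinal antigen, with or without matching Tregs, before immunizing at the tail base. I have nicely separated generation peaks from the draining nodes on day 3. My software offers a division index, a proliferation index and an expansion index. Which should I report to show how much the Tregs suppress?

None will settle it, because each misses cells that have left the node. Antigen-specific Tregs seem to delay that departure, so suppressed animals can show more responders and more dilution on day 3. Sample both groups on successive days, say 3 through 5, and get absolute responder counts plus dye profiles from draining nodes, spleen and eyes. Believe suppression when dilution and counts drop across sites without increased death. Suspect retention when only the node gains. This rests on limited mouse evidence, so check your rats' timing with responders alone.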